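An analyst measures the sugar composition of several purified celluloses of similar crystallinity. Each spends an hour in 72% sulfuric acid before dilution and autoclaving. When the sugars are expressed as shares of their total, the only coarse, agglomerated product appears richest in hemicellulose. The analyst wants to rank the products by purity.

1. Why might the ranking mislead?

Agglomerated cellulose can remain partly undissolved despite unremarkable crystallinity. Missing glucose enlarges the other sugars' shares.

2. How should that product be prepared?

Give 5 mg of ball-milled, dried powder four hours in 50 µL of the acid at room temperature. Dilute with 1.45 mL of water and autoclave (121 °C, one hour).

3. How is this lightly tested timing checked?

Run both durations, looking for increased glucose with unchanged xylose and mannose. Compare summed anhydro sugars with weighed mass, reporting whatever remains missing.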